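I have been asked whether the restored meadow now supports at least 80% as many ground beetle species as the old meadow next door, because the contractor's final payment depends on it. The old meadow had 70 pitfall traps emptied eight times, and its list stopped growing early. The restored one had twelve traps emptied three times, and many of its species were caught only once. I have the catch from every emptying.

Raw counts would penalize the lightly trapped meadow, so I need two richness estimates. I will use data-augmented occupancy models in JAGS, with Beta(0.001, 1) inclusion priors and normal priors of standard deviation 2.25 on logit community means. Simply dividing the results is risky, because each can fail differently.

From pilot fits, I will average [1 − ψ(1 − (1 − p)^J)]^S across each community, where S counts traps, J counts collections, ψ is occupancy and p is detection. That gives the expected share missed.

The old meadow probably lacks almost nothing, making it the likelier one to show richness R-hat above 1.5, or infinite, through sluggish inclusion indicators. Running longer may achieve little. I will scatter the initial indicators, read every richness trace, check hyperparameters separately and report any sticking.

The restored meadow may converge nicely and still mislead me. Beyond roughly 15–20% missed, its estimate will be wide and often inflated, which could trigger an unearned payment. In that case I will call the ratio unresolved and request more trapping there.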